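A twitch closing a tenth of a mouse's eye can be counted as a learned blink. Such randomly timed movements form a larger share of a poor learner's record, making weak learning resemble faulty timing.

Human attention scores can be similarly mixed. People who are strongly drawn to a distractor have more room to benefit from learning its usual location, so they appear to be better learners. In each case, one trait inflates the measure of another.

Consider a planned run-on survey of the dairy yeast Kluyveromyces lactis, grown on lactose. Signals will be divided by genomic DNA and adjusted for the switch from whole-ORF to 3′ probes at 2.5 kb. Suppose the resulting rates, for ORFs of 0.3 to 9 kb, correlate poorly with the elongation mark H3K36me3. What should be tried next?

Genes varying thirtyfold in size invite the same confusion, in which a secondary trait reorders the scores. Length corresponds to twitch share or distractibility. In Saccharomyces, normalized run-on falls with length more steeply than Pol II ChIP, overrating short genes. Here that is only a suspicion, but it could make a useful assay look worthless.

Obtain coding-region ChIP on lactose. Fit lowess curves of log2 z-scores against length for both assays, separately on each side of 2.5 kb. Matching curves rule this explanation out. Otherwise, subtract their difference, run-on minus ChIP, from the run-on scores, since adjusting length away entirely would erase any real trend. Then recalculate the Spearman correlation, which should improve if this bias was responsible.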